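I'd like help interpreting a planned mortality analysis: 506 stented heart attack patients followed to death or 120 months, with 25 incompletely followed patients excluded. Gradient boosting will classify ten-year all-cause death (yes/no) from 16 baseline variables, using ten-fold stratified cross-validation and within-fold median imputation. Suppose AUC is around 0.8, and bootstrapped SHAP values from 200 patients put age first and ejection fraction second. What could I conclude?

If this analysis misled you despite clean cross-validation, I would look first at how the outcome and cohort were defined, since every fold inherits those choices. Yes/no coding treats deaths in the first month and the ninth year alike. It would give wrong labels if people with short follow-up were counted as survivors, but everyone you analyse has a known ten-year status, and death is the outcome itself. Ignoring timing could favour long-term predictors such as age over markers of early death such as shock. That would matter for a claim about early risk, but it is appropriate for your question.

The other invisible step is excluding 25 patients, who might differ from the rest. They make up only about 5% of the cohort. Their outcomes could shift absolute mortality by a few percentage points, but they would need to be extraordinarily atypical to erase the discrimination or displace two such plausible predictors.

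You could conclude that the baseline variables discriminate ten-year all-cause mortality well on internal validation: a randomly chosen patient who died would be ranked above a survivor about 80% of the time. If a quarter to a third died, the 95% interval would be roughly 0.75 to 0.85. Age and ejection fraction are the largest contributors to this model's predictions, with their order as secure as its consistency across your bootstraps. That is a sound prognostic finding, although it does not establish causal effects, and clinical use would need calibration and external validation.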